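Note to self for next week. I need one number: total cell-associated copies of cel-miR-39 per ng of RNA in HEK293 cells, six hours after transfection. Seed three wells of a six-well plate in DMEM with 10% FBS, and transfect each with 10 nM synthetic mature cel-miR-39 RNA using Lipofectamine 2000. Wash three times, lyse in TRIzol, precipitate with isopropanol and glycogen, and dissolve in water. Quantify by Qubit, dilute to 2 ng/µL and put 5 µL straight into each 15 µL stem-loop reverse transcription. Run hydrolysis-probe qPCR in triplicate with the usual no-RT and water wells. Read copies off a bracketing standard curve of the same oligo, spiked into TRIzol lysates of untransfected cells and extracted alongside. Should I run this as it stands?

The main objection to measuring a transfected small RNA in whole lysate is that much of it may be trapped in endosomes or stuck to the cell surface. That would undermine a claim about functional or Argonaute-loaded copies, but the quantity wanted is total cell-associated RNA, which includes those pools. Three washes are a reasonable working definition of association. Degradation over six hours is likewise part of the result, and human cells have no endogenous cel-miR-39.

Extraction could bias the count, since small RNAs are not always recovered completely from TRIzol. Here the standards are the same oligo, added to the same kind of lysate and extracted alongside, so recovery, end chemistry and reverse transcription efficiency are shared. Lipofectamine complexes dissociate in TRIzol and should not make the samples behave differently.

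Stem-loop assays were designed for endogenous microRNAs, and a transfected oligo can be far more abundant, so saturation deserves a calculation. Assuming 2 mL of medium, each well receives 20 pmol. With a typical yield of 20 µg of RNA, the 10 ng entering reverse transcription would contain 10 fmol even if the cells retained the entire dose. A typical 50 nM stem-loop primer supplies 750 fmol in 15 µL, which is still a 75-fold excess. Amplification may come early, but actual retention will be lower, and bracketing standards taken through the same steps would reveal any flattening of the response. The oligo also weighs too little to distort the Qubit reading, at under 1% of the RNA even in that extreme case.

None of these concerns calls for a change. The design measures the stated quantity with a properly matched calibration, and confidence in it is high. Run it as it stands.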